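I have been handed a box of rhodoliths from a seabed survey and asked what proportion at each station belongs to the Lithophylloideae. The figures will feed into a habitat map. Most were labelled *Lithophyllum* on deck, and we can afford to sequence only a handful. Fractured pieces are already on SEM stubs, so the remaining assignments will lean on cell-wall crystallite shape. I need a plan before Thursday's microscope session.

The map depends on my assignments, and those depend above all on finding hypothallus. Perithallus will fill most of each fracture, but its primary crystallites often look like grains or tattered rhomboids. If I score whatever is plentiful, I could call true *Lithophyllum* granular and undercount the subfamily. Recrystallization might cause that appearance, though this is unproven.

I will treat each stub as follows.

1. I will scan the vertical face at low power for the primary hypothallus, which sits directly on whatever the alga first overgrew.
2. Where that is lost or damaged, I will hunt for buried conceptacles. Prostrate cells spreading over a roof near the pore canal are secondary hypothallus, which also serves.
3. I will zoom in where neighbouring hypothallial filaments meet, since cross walls have little primary calcification. I want the outermost layer, lying parallel to the membrane. The radial secondary rods and the grainy lumen lining stay out of this score.
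4. I will look for thin, closely packed rhomboids, roughly 0.3–0.4 µm wide and possibly stacked. I need face-on views, because plate edges mimic rods tracing the cell outline.
5. I will confirm each call in several cells, log the tissue and compare like with like. Perithallial grains will not overrule hypothallial plates.
6. Failing any hypothallus, I will try epithallial and meristem side walls. If they offer only irregular grains, I will enter "undetermined" and report those specimens separately for each station.

Rhomboidal plates together with radial secondary rods will count as support for Lithophylloideae, though they cannot give me species.

I should be cautious, because this preference comes from sparse qualitative work and other labs have had mixed results. It may fail here. Published schemes also use epithallial and meristem walls, and other clades might have hypothallial rhomboids too. I will spend the sequencing budget on references, including any other genera in the box, and inspect their hypothallus before calculating proportions.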